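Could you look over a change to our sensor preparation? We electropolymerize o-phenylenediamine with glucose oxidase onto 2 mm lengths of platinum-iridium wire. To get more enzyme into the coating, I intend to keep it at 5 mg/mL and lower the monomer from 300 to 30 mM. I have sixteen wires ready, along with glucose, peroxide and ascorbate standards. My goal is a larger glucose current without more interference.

I would keep 300 mM. Although dilution raises the enzyme-to-monomer ratio, it can leave far less active enzyme in the coating, and the glucose current may fall severalfold or worse. Ascorbate blocking will probably look unchanged and give you no warning.

Findings vary between groups, so test this with four wires per bath. Use your original, your 30 mM version, 300 mM with 1 mg/mL enzyme, and that last mixture in salt-free distilled water. The reduced enzyme should preserve sensitivity, and water may improve selectivity. Deposit each for 15 minutes at +0.7 V versus saturated calomel.

Run glucose up toward saturation and fit current density as J = Jmax/(1 + KM/[glucose]). Compare Jmax for active loading and Jmax/KM for sensitivity. Normalize each glucose slope to the wire's own peroxide slope, where roughly 2% indicates a good sensor. Then measure ascorbate at 1 mM and below, and keep the bath whose ascorbate-to-glucose current ratio is lowest at your working levels. Accept dilution only if its glucose response matches the undiluted controls.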